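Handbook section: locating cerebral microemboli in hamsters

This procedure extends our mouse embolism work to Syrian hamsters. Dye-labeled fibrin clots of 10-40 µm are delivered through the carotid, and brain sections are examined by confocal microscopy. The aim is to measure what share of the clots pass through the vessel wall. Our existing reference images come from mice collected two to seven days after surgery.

1. Pilot collection at 0, 1, 3, 6 and 24 hours before adopting the mouse schedule. Small clots persist for days in mice, yet can be undetectable throughout rat brain sections within one day. That evidence is sparse and may partly reflect preparation, so hamster timing must be measured.

2. Inspect the time-zero sections first, because they establish that clots arrive and remain fluorescent after processing.

3. Include a low, counted dose of contrasting polystyrene beads, since failed delivery also produces empty sections. Reject animals with few or none. Excess beads add vascular injury.

4. Count both particles in the same sections and calculate (clots/beads at time t) ÷ (clots/beads at time zero). This estimates the surviving fraction, though fragments can raise it. Choose final times that leave enough clots to classify.

5. Use intravenous lectin and laminin staining to distinguish lumen, wall and parenchyma. For clot-free samples, record the area searched, because proportions are undefined.

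6. If clots vanish early, study passage over days with beads, which persist. Report those results as applying to beads only.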